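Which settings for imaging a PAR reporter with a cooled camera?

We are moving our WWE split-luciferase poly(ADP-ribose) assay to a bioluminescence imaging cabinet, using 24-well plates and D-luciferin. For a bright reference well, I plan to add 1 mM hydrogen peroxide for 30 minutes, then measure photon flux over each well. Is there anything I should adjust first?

Cut the peroxide to 25 µM. These sensors brighten over only about 12.5–50 µM, and higher concentrations suppress emission whichever detector you use. Your intended reference could be the darkest well.

Image matched cells carrying the nonbinding R163A WWE variant too, and divide treated flux by vehicle flux within each line. A brighter sensor beside an unchanged mutant means PAR, while dimming of both means interference. The upper limit is not established for your format, so locate it with doubling doses between 3 and 200 µM.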